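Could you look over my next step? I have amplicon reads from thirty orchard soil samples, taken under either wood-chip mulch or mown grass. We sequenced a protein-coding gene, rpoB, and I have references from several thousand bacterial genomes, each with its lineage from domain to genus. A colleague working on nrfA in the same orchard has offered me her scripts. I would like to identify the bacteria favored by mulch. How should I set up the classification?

Use the standard classifier with the lineages you already have. Your colleague's gene may need special handling because an nrfA clade can include several phyla, and one taxon can turn up in several clades. That disperses bootstrap votes and strands OTUs at Bacteria, which is why people attach the gene clade to each rank.

You sequenced rpoB, though. It is a core housekeeping gene, usually present in one copy, and its history broadly follows that of the organisms. Similar references will generally vote for the same taxon, so you have no reason to build clade labels. If her scripts add them, skip that step.

Trim your references to the amplified region, cluster the reads with mothur's default OptiClust, and run classify.seqs on the representatives. Classify some held-out references to pick a bootstrap cutoff with an acceptable error rate. Then compare mulch with grass across the full OTU table, test for differentially abundant OTUs with correction for multiple testing, and give each responder the deepest name that passes your cutoff.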